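In high-speed atomic force microscopy (AFM), accepting the static structure that best correlates with a raw frame is an unsafe way to assign conformation. In simulated images of a membrane protein complex, motion between scan lines cuts exact-state accuracy by more than half, even with a known tip and restricted tilt. Most assignments stay near the right state, but large errors become much more common.

Instead, assign states with a joint classifier and denoiser trained on line-jittered simulations. On images from the same simulator and structures, this largely prevents misassignment. Budget over a month of all-atom molecular dynamics on a cluster plus days of GPU training, and treat these settings as starting values.

1. Simulate the conformational transition and cluster the snapshots into states.
2. Render 36×36 images at 0.8 nm/pixel, with tip radius 1–3 nm, half-angle 5–30°, tilts within ±20°, any in-plane rotation and ±3-pixel shifts.
3. For noisy copies, displace each line from the initial pose using Gaussian standard deviations of 0.9 nm, 2.5° tilt and 5° in-plane rotation, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm white noise.
4. Train a vision-transformer autoencoder on 6.4 million min–max-scaled clean/noisy pairs for 20 epochs, minimizing 100 times the mean squared error plus classification cross-entropy.
5. Subtract stage height from real frames, then center, crop, classify and denoise them.
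6. Fit the assigned cluster center to the denoised image in 5° steps. This is a workable way to obtain orientation, though its accuracy is unmeasured.

AFM records lines sequentially, so one frame of a moving molecule combines several poses. In simulations, this alone makes static fitting choose wrong states. The network also outperforms fitting on undistorted images, so motion explains only part of its advantage.

For a different system, fit a few hundred known-state simulated images with and without jitter matched to your frames, and keep static fitting if the distinctions you need survive. Otherwise, train the network and check it on held-out trajectories and real samples in two known states.

The fitting failure is established for simulated, end-up SecYAEG–nanodiscs with one tip and one jitter level, which may exceed real motion. Elsewhere, treat it as a risk rather than a certainty. Network accuracy falls sharply when displacements far exceed the training caps, so make those caps cover your distortion. On real frames, the network's assignments agree with independent structural evidence, though this rests on a few images from one condition.

By default, assign the state of a mobile molecule with a jitter-trained network, then fit its orientation.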